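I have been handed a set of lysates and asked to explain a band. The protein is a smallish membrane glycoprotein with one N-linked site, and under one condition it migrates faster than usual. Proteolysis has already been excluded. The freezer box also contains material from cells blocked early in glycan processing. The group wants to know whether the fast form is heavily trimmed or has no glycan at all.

The hardest alternative to exclude is one remaining sugar. My instinct says that 0.2 kDa is invisible on a blot, but SDS binding, shape and charge also govern mobility. At around 34 kDa, a membrane protein with one GlcNAc can run noticeably above its sugar-free counterpart. Support for that is slim, so I need to test it with this protein.

The processing-blocked material should be Endo H-sensitive. I will keep some untreated and digest the rest to completion, half with Endo H to leave one GlcNAc and half with PNGase F to remove everything. The digests go in neighboring lanes, with the unknown next to PNGase F, all loaded lightly and evenly.

Before interpreting the unknown, I must see a repeatable gap between those digests. Without one, co-migration cannot distinguish one sugar from none. With one, the lower position supports complete loss and a slightly higher position suggests leftover sugar.

I will also give the unknown PNGase F. Movement would confirm residual glycan, although an unmoved band could still carry a resistant stub.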